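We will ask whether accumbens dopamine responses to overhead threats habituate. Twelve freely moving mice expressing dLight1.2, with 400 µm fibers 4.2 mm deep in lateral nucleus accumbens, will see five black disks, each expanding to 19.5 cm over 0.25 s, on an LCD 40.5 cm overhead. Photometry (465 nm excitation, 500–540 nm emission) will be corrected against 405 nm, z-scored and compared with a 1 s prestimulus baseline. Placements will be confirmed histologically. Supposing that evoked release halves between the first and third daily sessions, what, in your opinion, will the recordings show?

The stimulus is a change in light, delivered while the detector is measuring faint green fluorescence. An LCD emits within the 500–540 nm collection band, and the disks may also make the mice startle, so part of the transient could in principle be optical or mechanical.

Screen light, however, has a poor route into this recording. It comes from 40.5 cm away and must pass through the implant or several millimeters of tissue to reach the fiber tip, whereas the sensor is excited directly at that tip. A black disk also removes light, so leakage would produce a dip locked to the screen, with much the same size each day. That would not imitate a positive transient that shrinks across sessions. Startle could habituate, but an implanted fiber moves with the skull, and cable bending affects both excitation channels, so the 405 nm correction should remove much of it. The remainder is likely to be small beside an accumbens dLight response.

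I expect a clear rise in fluorescence beginning within a few hundred milliseconds of disk onset and decaying over roughly a second, probably largest for the first disk. By the third session, the baseline-subtracted response should be roughly half its initial size, since dLight1.2 responds approximately proportionally below saturation. The z-scored ratio may not be exactly 0.5, because it also depends on each session's standard deviation, but a within-mouse comparison of twelve animals should show the habituation clearly.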